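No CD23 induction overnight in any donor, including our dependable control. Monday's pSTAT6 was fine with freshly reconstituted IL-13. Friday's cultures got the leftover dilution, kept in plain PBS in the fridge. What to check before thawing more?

The leftover IL-13 is by far the likeliest cause. Dilute cytokine in plain PBS sticks to the tube, and after four days there may have been little active protein left. Make a fresh dilution for the next culture.

Before thawing, check these:

- Find out how the concentrated stock was stored. If it was frozen in aliquots according to the datasheet, it should be fine. If it also sat in the fridge without carrier, reconstitute a new vial.
- Look at CD23 in Friday's unstimulated B cells. Resting naive cells usually show some, although it can be low after thawing. If it's absent compared with earlier runs, check the antibody and detector settings. Capture beads will test the fluorophore, while known positive cells will test binding.
- Review viability, the dilution calculation and any change of medium or serum. Poor overnight survival would point to the culture, which Monday's short assay wouldn't have tested.

If you have spare cells or an IL-13-responsive line such as A549 growing, compare the leftover and a fresh dilution at the same nominal dose in a 15 to 30 minute pSTAT6 assay. A response only to fresh material settles it that day.

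Then thaw just your control donor and set up medium alone, fresh IL-13 at your usual dose (typically 20 ng/mL), the old dilution, and IL-4 at 10 to 20 ng/mL. Take some cells for early pSTAT6, and read CD23 at 24 and 48 hours, since overnight induction can be modest.

If fresh IL-13 works, carry on with the other donors. If only IL-4 works, replace the IL-13 stock. If both give pSTAT6 but no CD23, try another CD23 antibody and fresh medium, with FCER2 qPCR as a fallback readout.

For future runs, freeze single-use aliquots at minus 80 °C, at 10 µg/mL or more with 0.1% BSA in low-binding tubes, and dilute into complete medium on the day.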